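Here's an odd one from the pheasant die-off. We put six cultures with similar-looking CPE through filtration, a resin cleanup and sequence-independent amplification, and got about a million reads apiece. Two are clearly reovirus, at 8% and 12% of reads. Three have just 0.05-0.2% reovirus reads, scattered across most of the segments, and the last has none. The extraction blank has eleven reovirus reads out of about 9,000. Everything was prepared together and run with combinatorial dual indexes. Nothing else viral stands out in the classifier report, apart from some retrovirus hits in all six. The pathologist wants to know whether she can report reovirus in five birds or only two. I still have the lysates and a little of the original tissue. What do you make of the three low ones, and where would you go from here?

I would report reovirus in two birds and call the other three unconfirmed. Your blank is 0.12% reovirus, right in their range. Eleven reads make a rough baseline, but they show that stray signal is present, and scatter across segments fits contamination as well as infection.

The likeliest source is the two strong samples, through either index misassignment or carryover during preparation. Genuine infection comes next: resin cleanup can leave so much host RNA that a real isolate gives this few reads, or even none. Check the index layout first: if the three low samples and the blank share an i5 or i7 with a strong one and the negative does not, misassignment is very likely. Then map their 500 to 2,000 reads against the two assembled genomes. Consistent differences from both, and from any lab strain, would support separate infections. Identity settles little, since birds in one outbreak may share a strain.

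The deciding test is reovirus RT-qPCR on fresh extracts of all six lysates and the original tissues. Check the primers against your assemblies, denature the dsRNA at 95°C for five minutes and snap-chill before RT, and include blanks, uninoculated cells and an internal control. Handle the strong samples last, and save half the tissue. Positive tissue supports reporting that bird, whereas a positive lysate alone could reflect contamination in culture. If both are negative, report it as not detected. For borderline results, re-extract and resequence with unique dual indexes, apart from the strong samples. If you used chicken cells, deplete chicken rRNA between extraction and RT this time, which usually raises a real isolate's share substantially.

Any culture that is PCR-negative has unexplained CPE. Assemble the nonhost reads and run a translated search, because classifiers miss divergent viruses, and check whether your prep would recover DNA viruses such as adenovirus. A further passage beside uninoculated cells will help separate an agent from inoculum toxicity. The retrovirus hits are probably endogenous or reagent-derived.

For now, she could write: "Reovirus detected in cultures from two birds; three others inconclusive. PCR pending on all six."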